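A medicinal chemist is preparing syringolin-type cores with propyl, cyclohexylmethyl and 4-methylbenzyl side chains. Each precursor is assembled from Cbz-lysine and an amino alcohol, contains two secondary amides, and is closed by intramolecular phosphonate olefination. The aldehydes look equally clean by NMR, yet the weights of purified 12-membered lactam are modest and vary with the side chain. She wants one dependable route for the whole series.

As a simple model, the fraction cyclized is k/(k + L), where k describes closure and L describes competing losses. Dilution reduces losses to dimer, but it cannot raise k.

In turn, k depends on the fraction of chains that are folded, multiplied by how readily their ends react. An amide bearing 2,4-dimethoxybenzyl (Dmb) can improve folding. On the central amide, the obvious hinge, it also crowds the neighboring aldehyde, so the second factor may collapse and leave no ring at all. On the lysine ε-nitrogen, it leaves the aldehyde accessible.

She should therefore alkylate that nitrogen first, treating Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C. Phosphonoacetylation then gives one intermediate for every amino alcohol. After coupling and oxidation, slow addition to Zn(OTf)₂, TMEDA and triethylamine in THF, to about 5 mM, should cyclize most of the material. Warm 9:1 TFA/thioanisole removes Dmb and Cbz.

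The steric account is inferred from limited evidence, so she should confirm closure with one analogue first.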